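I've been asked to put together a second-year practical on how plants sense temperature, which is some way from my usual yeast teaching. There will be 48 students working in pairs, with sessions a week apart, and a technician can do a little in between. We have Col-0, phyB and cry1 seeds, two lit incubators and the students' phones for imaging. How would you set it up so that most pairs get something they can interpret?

I'd have them compare hypocotyl length at 20 and 28 °C, since the effect is large and easy to photograph.

1. Beforehand, the technician sterilises seed and pours 48 square plates of half-strength MS with 1% agar and no sucrose, plus spares.
2. In session one, each pair sows two plates, each with 12 to 15 seeds of all three genotypes along a marked line.
3. The technician chills them for two days, stands them upright in the light at 20 °C for a day, then moves half to 28 °C. Use continuous white light at about 10 µmol/m²/s, matched between incubators, because even moderate light weakens the response in seedlings this young.
4. In session two, students photograph plates square on, with a ruler against a black background, measure in ImageJ and pool their results.

Expect Col-0 to roughly double in length or better. The phyB mutant should be long even when cool and respond proportionally less. The cry1 mutant can respond proportionally less than Col-0 in dim light but more in brighter light, so base your handout on a pilot under your own lamps. Have students calculate both absolute and fold changes, as these can tell different stories.

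Pilot the exact schedule once and keep the photographs for pairs whose plates fail. If seedlings are too small or you can't dim the lights, add a week between sowing and measuring. Grow them for four days at 20 °C and four at their assigned temperature, which works at about 100 µmol/m²/s, with the spare days spent in the fridge first. If sowing looks too fiddly, supply presown, chilled plates.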